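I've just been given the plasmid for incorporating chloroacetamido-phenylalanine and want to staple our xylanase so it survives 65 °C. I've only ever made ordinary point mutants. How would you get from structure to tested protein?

I would screen about six designs, each pairing an amber (TAG) codon with a nearby cysteine. The cloning is ordinary mutagenesis, and the staple usually closes spontaneously.

1. Measure the wild type's melting temperature and half-life at 65 °C to see how much you need to gain.
2. Choose surface pairs with beta carbons roughly 7 to 11 Å apart and side chains facing each other, then model the linker. Favour tying flexible regions to the core, especially the N-terminus in GH11 xylanases, and avoid the substrate cleft.
3. Start untagged, since His tagging with nickel purification can give crosslinked oligomers even at good staple sites. End the gene with TAA, and check that the plasmids have compatible origins and markers.
4. Cotransform BL21(DE3) and grow 50 mL cultures. At OD600 0.6, add 1 mM amino acid, induce both plasmids as required, and express overnight at 20 to 25 °C. Include a culture without amino acid to check readthrough.
5. Purify by ion exchange, choosing resin and pH from your xylanase's pI, and check fractions for truncated protein. Avoid DTT and mercaptoethanol, which attack chloroacetamide. If purification is difficult, compare a C-terminal His-tagged version, which selects full-length protein and may be fine for your enzyme.
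6. Confirm a 36 Da loss by intact mass and a monomer by reducing SDS-PAGE. If closure is incomplete, incubate dilute protein overnight at pH 8.5 before judging the site.
7. Heat at 65 °C for 0 to 60 minutes, cool, and measure remaining xylanase activity by DNS assay alongside wild type and cysteine-only controls. Compare unheated activities too.

If the best staple falls short, add known stabilising mutations or a disulfide elsewhere.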